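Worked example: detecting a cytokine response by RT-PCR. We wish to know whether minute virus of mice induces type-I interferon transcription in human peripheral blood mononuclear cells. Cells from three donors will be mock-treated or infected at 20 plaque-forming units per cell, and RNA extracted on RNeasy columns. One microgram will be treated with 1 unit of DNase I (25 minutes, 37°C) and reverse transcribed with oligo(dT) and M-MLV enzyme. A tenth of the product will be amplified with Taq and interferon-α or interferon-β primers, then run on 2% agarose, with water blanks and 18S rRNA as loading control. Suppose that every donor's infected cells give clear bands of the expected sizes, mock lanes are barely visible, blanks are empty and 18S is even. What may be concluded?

Let's ask what else could template these bands. Interferon-α and interferon-β genes lack introns, so genomic DNA gives products of the same size as cDNA, and water blanks cannot reveal it. But mock and infected samples come from the same donors and go through the same column and DNase treatment. For DNA to explain our result, much more would have to survive in the infected sample from every donor. The nearly empty mock lanes show that carryover is small, so this is unlikely. A reaction without reverse transcriptase would confirm it directly.

We should also consider loading. The 18S product can plateau, and oligo(dT) primes it only incidentally, so even bands could conceal modest differences. With equal RNA inputs, however, those are unlikely to turn barely visible bands into clear ones in all three donors.

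We may conclude that exposure to this minute virus of mice preparation induces interferon-α and interferon-β transcripts in human peripheral blood mononuclear cells. The result is qualitative, and does not establish the fold induction, protein secretion, viral replication or which cell type responds.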